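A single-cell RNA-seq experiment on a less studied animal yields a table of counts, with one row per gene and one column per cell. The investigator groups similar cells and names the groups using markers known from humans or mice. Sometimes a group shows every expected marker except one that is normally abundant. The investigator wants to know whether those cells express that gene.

Reads are assigned to a locus by sequence, and the locus then takes whatever name the annotation supplies. A wrong name therefore defeats a symbol search while leaving the expression pattern and encoded protein intact. It follows that a misnamed marker should still rank highly in its own cell type, as horse tryptase apparently does under RET.

So define the cluster using other markers, sort its genes by fold change, and select biologically unexpected names. Align their reference proteins with the missing one, and reassign only where length, homology and essential residues agree.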